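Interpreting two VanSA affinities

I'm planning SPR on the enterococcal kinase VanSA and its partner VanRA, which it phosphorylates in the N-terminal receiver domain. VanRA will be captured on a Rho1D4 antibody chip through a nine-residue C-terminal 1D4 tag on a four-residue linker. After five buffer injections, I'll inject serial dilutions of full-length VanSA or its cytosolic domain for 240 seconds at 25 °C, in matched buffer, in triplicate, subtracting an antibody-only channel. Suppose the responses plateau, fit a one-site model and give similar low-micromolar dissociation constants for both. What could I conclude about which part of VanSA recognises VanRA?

Let's draw VanRA as it sits on the chip. The receiver domain, which the kinase must contact, is at the N terminus. Then come the DNA-binding domain, the linker and the tag held by the antibody. Could that tag leave us measuring a damaged or obstructed protein? It would have to unfold or cover a separately folded domain from the other end of the chain, which is unlikely for nine residues on a linker. Capture at that end should tend to leave the receiver accessible. Saturable, low-micromolar binding after subtracting the antibody channel is also what we would expect of a cognate kinase and regulator, whereas sticking to misfolded protein tends to be heterogeneous.

We should also ask whether the two analytes are comparable. Full-length VanSA is a membrane protein and needs detergent or a similar carrier, which adds mass and could contribute background. Matched buffer and reference subtraction handle most of the background, while extra mass changes the maximum response without shifting the concentration at half saturation. Because the responses plateau, 240 seconds is enough for an equilibrium fit.

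Histidine kinases are usually dimers, so bridging two captured VanRA molecules could tighten the apparent affinity. To mislead us, though, this would have to favour the cytosolic construct by just enough to hide a substantial loss of contacts, while still giving one-site behaviour. That would be quite a coincidence, so it bears more on the absolute constants than on our comparison.

We could conclude that the cytosolic domain of VanSA is sufficient to recognise VanRA and supplies most or all of the binding energy. The transmembrane and extracellular regions make no substantial net contribution to affinity under these conditions, although they may still regulate signalling in the cell.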